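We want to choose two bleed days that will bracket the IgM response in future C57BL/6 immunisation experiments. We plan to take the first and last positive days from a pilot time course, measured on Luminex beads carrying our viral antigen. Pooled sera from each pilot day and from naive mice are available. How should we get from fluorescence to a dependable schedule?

Start with what makes a day positive: its signal must exceed a cutoff. That signal reflects both the antibody present and any interference. In mouse bead assays, active complement reduces it roughly two- to tenfold at 1:20.

Now apply that loss to a rising and falling curve. The peak stays above the cutoff, but the weak ends drop below it. The first positive day moves later and the last moves earlier, so your schedule would be too narrow. Further dilution recovers abundant IgG but leaves weak IgM undetectable.

You therefore need to inactivate complement while keeping the serum concentrated. Heat it once at 56°C for 30 minutes and test at 1:20. Since heating also raises cutoffs, derive the IgM cutoff from naive sera treated identically.

The effect varies between labs, so run early bleeds, late bleeds and negatives on one plate, both heated at 1:20 and unheated at your usual dilution. Clearer separation after heating means your usual preparation loses sensitivity. Choose the bleed days from the heated curve.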